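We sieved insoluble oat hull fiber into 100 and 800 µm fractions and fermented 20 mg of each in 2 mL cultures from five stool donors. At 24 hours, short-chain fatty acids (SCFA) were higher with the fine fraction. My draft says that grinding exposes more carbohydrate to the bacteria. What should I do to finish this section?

Such differences can arise because particles supply both food and physical surface. Even inert particles can modestly raise SCFA, finer ones more, and even after 24 hours in 5% glucose. Before crediting carbohydrate exposure, culture your donors' communities with washed 100 and 800 µm glass beads at 0, 20, 100 and 500 mg. Feed every tube equally, since starvation hides the effect: run 5% glucose and a level matching your fiber's yield. Compare the within-donor fine-minus-coarse gaps for beads and fiber at similar surface area, as an approximation. Findings vary between labs, so rely on your own measurement.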